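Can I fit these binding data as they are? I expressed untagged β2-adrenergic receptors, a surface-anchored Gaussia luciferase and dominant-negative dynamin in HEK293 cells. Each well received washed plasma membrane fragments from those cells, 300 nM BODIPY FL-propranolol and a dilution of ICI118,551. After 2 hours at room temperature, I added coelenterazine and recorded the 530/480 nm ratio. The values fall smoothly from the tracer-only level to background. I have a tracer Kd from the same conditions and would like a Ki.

Bystander BRET reflects how many receptors share the membrane with the luciferase, as well as what fraction carry tracer. That matters in living cells, where receptors can keep reaching the surface even with endocytosis blocked by dominant-negative dynamin. There, 2 hours at room temperature lets low concentrations of ICI118,551 push the β2 signal above the tracer-only level. Extra surface receptor is the suspected cause, and incubating on ice restores a normal curve.

Your wells, however, contain washed membrane fragments. They have no working trafficking pathway to deliver more receptor during the incubation, so you can keep your room-temperature data and fit them as usual.

Subtract the ratio of wells without tracer, express each value as a percentage of tracer alone, and fit a one-site competition curve. Then calculate Ki = IC50/(1 + 300 nM/Kd), with your Kd in nM. As with any equilibrium binding assay, confirm that a longer incubation gives the same IC50, and state the temperature alongside the result.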